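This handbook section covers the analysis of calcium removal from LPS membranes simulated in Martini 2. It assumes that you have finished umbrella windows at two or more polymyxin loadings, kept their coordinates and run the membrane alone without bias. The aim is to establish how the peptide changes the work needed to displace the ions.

These data arise from holding a patch at successively lower calcium densities. Along the way its sugars, ions and water can solidify, and polymyxin moves that transition toward milder depletion. Apparently converged curves may therefore give the opposite trend.

1. Map calcium, LPS core and headgroup water in every window, averaging over equal times. Arrested beads appear as sharp peaks. Water is the clearest indicator because even fluid LPS moves slowly.
2. Plot mean lipid A phosphate root mean square fluctuation against calcium density, using those intervals. A drop from the unbiased membrane's value, alongside sharper maps, locates each loading's onset.
3. Inspect early and late blocks, since arrest can develop during a run.
4. Label solidified ranges on the profiles and compare only the shared mobile range, so that physical states match. If there is none, or stiffness rises with arrest, report the effects as inseparable.
5. Verify the direction atomistically, with and without peptide. Step 4 is only a precaution, and its support comes from a single membrane composition.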